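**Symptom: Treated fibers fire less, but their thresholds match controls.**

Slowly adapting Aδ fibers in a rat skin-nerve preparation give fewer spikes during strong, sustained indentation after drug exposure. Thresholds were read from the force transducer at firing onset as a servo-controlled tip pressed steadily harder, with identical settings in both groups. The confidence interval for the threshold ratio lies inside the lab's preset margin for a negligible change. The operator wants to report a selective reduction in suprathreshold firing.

**Assessment:** The proposed reading is sound. Matching thresholds can mislead when they come from von Frey filaments, because each value is rounded up to the next available force. With neighboring filaments roughly twofold apart, a substantial rise can leave the median where it was, and the lost spikes are then wrongly assigned to gain.

Here, threshold was read from a transducer during a continuous, controlled increase in force. There were no gaps between test forces in which a shift could hide. The tip and loading rate were shared, and the confidence interval already excludes a change that the lab considers meaningful.

**Action:** Proceed with the usual analysis, without further threshold recordings. Plot spike count against indentation force and compare the groups, accounting for repeated measurements within fibers and animals. Give the threshold ratio and its interval alongside the tip size and loading rate. State that the drug reduced suprathreshold firing in these Aδ fibers while preserving threshold within the stated margin.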